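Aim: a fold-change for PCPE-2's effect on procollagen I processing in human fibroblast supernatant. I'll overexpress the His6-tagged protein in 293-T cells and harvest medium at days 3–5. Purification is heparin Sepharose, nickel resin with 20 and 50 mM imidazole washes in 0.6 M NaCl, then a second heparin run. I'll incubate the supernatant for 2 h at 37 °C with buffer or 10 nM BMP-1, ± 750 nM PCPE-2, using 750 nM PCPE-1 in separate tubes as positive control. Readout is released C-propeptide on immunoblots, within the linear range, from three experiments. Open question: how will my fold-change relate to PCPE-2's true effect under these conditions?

My first concern is that 293-T cells secrete their own PCPE-1, which also binds heparin and could add enhancing activity to my preparation. To matter, it would probably need to reach several nanomolar, roughly 1% of my 750 nM dose. But it starts as a minority beside overexpressed protein and has no tag. Washing nickel resin with 50 mM imidazole should remove weak binders, while 0.6 M NaCl disrupts electrostatic or heparin-mediated bridging. That much carryover seems unlikely.

What does the fibroblast supernatant bring? It contains its own PCPE-1, proteinases and some previously released C-propeptide. The first two are part of the conditions I want to measure. Existing C-propeptide would pull a raw band ratio towards one, but my matched lanes without added BMP-1 let me subtract that background when calculating BMP-1-driven release. The PCPE-1 control will show whether there is still room for more cleavage at two hours.

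I therefore expect my fold-change, calculated against those matched controls, to be a fair estimate of PCPE-2's true effect in direction and approximate size. I'll report it as the change in C-propeptide released over two hours at 750 nM PCPE-2 in fibroblast supernatant.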